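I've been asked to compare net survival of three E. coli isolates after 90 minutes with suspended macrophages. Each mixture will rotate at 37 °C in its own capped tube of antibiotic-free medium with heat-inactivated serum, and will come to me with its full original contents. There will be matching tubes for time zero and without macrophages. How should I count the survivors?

Complement killing would be most people's first thought, but the serum is heat-inactivated.

I am reading survival from a final headcount, and that misleads if individuals can slip out of the counted pool. Fly cells, for example, expel a fluid tracer so quickly that their brightness understates what they took in. In gentamicin assays, bacteria that leave macrophages alive die in the medium and pass for cleared.

For that to happen here, leaving a cell would have to remove a bacterium from my sample. With no antibiotic and nothing poured away, it stays alive in the tube.

The standard whole-tube count will do. I'll lyse the macrophages in their own medium, plate serial dilutions, divide by the time-zero count and compare with the macrophage-free tubes.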